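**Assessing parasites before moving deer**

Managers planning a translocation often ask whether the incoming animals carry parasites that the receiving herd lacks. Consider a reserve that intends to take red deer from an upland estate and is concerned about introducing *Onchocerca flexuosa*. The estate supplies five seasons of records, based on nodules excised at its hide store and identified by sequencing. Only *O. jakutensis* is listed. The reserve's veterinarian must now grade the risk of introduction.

The telling detail is that the nodules came from the hide store. Although both species are called subcutaneous, *O. jakutensis* nodules travel with the hide, while *O. flexuosa* nodules generally remain on the back muscles. These records could look the same whether *O. flexuosa* was absent or widespread, so they cannot justify a low risk grade. The source herd needs a survey of both surfaces.

1. Select culled deer without regard to visible nodules. Arrange to see them at skinning, before trimming, and give each hide and carcass the same number.
2. Inspect the inner hide, particularly the lower back and thighs. Then inspect the carcass fascia from shoulder blades to sacrum, and the thighs. This carcass search matters most to the decision.
3. Note the surface and body region of every nodule. Enter any unavailable surface as unexamined.
4. If the assessment also covers species that form no nodules, such as *O. skrjabini*, take skin pieces of roughly 8 by 10 cm from the carpal joints and sternum. Methylene blue shows free worms, although subtilisin digestion of shaved skin is more dependable.
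5. Identify worms from each surface by morphology and mitochondrial nd5 or cox1 sequencing. Position alone does not establish species, and *O. garmsi* may have no reference sequence.
6. Tabulate species against surface. Evidence for the separation is limited, and this shows how well it holds with the estate's skinning technique.
7. Calculate each prevalence using only animals examined in the appropriate tissue. If none of n animals is positive, the upper 95% limit is about 3/(n × s), where s is the probability of detecting an infected animal. State the value assumed. Give no *O. flexuosa* limit from the old records, for which s may be near zero.

Until this is done, the assessment should state that *O. jakutensis* is confirmed and that the risk of introducing *O. flexuosa* remains undetermined.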